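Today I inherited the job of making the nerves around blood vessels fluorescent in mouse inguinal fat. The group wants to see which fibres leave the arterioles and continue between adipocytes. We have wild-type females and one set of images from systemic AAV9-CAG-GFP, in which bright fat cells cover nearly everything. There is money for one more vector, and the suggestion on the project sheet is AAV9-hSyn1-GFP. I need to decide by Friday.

I can see the appeal of hSyn1, but I would probably lose the axons along with the glare. Delivered systemically in AAV9, it can skip both the tyrosine hydroxylase (TH) and CGRP fibres of this depot, which are exactly the ones I need. Their endogenous synapsin is no guarantee that a short promoter fragment will work, and I cannot count on a GFP antibody to recover them.

I will spend the money on AAV9-EF1α-GFP. It should cover both classes with noticeably less background than CAG, although some fat cells will still glow. Each mouse gets 1e12 vector genomes retro-orbitally, followed by a four-week wait. I will then co-stain whole mounts for GFP, TH and CGRP and follow only stretches away from fluorescent cells. Saline-injected littermates will show me the autofluorescence.

Not every lab sees the same pattern, and the evidence is thin. My first animals will therefore be a pilot, in which I work out what share of each class is GFP-positive along vessels, in bundles and between adipocytes. Good coverage decides whether I continue.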